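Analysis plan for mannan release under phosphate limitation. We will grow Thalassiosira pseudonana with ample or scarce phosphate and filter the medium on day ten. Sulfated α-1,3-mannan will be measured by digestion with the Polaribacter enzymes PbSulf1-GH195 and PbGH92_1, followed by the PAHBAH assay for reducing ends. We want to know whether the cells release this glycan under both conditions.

Scoring a blank digest as "no release" could overlook mannan. Anecdotally, these enzymes can fail on unpurified Conticribra weissflogii medium, though that may not carry over to our species. We will therefore concentrate and purify by anion exchange, locating a narrow salt window with pure mannan, and then desalt. Sample and buffer will receive identical mannan spikes near our required detection level, alongside unspiked and heat-inactivated controls. If both gain equal signal and a dilution series confirms adequate sensitivity, blanks will read "not detected", with the limit. Otherwise we will call them inconclusive, enrich further and repeat.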